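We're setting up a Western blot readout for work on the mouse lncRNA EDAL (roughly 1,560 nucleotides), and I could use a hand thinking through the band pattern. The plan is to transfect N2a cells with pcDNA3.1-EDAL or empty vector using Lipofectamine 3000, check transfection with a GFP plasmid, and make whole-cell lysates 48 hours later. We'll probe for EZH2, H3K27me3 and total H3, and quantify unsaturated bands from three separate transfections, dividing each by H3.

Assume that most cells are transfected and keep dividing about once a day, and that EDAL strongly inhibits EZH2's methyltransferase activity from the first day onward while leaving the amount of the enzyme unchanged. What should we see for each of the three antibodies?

You should see a weaker H3K27me3 band with EDAL, while EZH2 and total H3 stay the same. EZH2, at roughly 90 to 100 kDa, should give an EZH2/H3 ratio near that of empty vector, since an inhibited enzyme blots like an active one. H3 and H3K27me3 both run at about 17 kDa. The existing mark is lost mainly by dilution with new histones, so one to two divisions under inhibition should leave H3K27me3/H3 at very roughly 30 to 60 percent of control, with some of that coming from untransfected cells.

Could any abundant long transcript do the same? EZH2 does bind many RNAs, and empty vector doesn't control for that. To overturn this prediction, though, a general RNA effect would have to raise methylation enough to cancel strong inhibition, and RNA binding tends to inhibit the enzyme too. It would bear on a later claim about sequence specificity, but it leaves these bands as predicted.

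Expect unchanged EZH2, unchanged H3 and a clear, partial loss of H3K27me3 across the three transfections.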